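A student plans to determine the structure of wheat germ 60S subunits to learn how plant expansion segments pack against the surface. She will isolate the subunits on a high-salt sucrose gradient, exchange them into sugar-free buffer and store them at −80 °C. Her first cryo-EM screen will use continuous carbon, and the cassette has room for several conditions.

**What could mislead her, even if the resolution is excellent?**

Frozen large subunits prepared with little sucrose can aggregate and lose peripheral rRNA order, even on carbon. Resolution mainly reflects the core and would not warn her. The effect is known from limited work on human HeLa 60S, so in wheat it is a risk to check.

**What should she change for the first screen?**

She should keep sucrose in the stock during concentration and freezing, and include a grid at about 1%, which costs almost nothing. It is not known which stage benefits, so adding sugar only after thawing may not suffice. The human amounts, about 12% in the stock and 1.2% on the grid, are only starting points.

**How should she assess a faint expansion segment?**

She should process one pool with and without sucrose, examine aggregation on duplicate grids, and filter maps from equally many particles to about 6 Å. An unchanged segment would not prove natural flexibility. If the segment strengthens with sucrose, she should suspect her original preparation and model from the sucrose sample.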